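A geneticist scanning microarrays for missing or duplicated DNA would naturally assume that a higher score threshold gives a cleaner list. But scores grow with the number of probes spanned, so small real variants disappear while long, shallow artefacts survive. Precision barely improves.

Researchers measuring parent-specific DNA methylation trust another boundary, the catalogued edge of a control region. Those edges are approximate, and counting only sites inside them can exclude most of the evidence that methylation was lost. In both fields, real cases fail for reasons unrelated to being real.

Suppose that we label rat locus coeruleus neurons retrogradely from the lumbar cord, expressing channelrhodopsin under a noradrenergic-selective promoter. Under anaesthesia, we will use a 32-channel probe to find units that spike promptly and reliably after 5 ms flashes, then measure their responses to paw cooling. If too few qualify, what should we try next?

When a cutoff yields little, examine what it rejects, because its mistakes accumulate among the weakest true cases. Much as an array score reflects length, spike delay reflects the size of the light-driven current. These neurons charge slowly, and retrograde labelling gives small currents. Their spikes can fall beyond the deadline like methylation sites beyond a catalogue edge, making successful labelling look poor.

Deadlines exist to exclude cells excited by their neighbours, but activating these noradrenergic cells appears to inhibit unlabelled ones. Units excited only by long pulses should therefore count as tagged. On limited evidence, they make up a third to a half of light-excited units.

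Try ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart. Tag units whose firing consistently exceeds that in the preceding second (paired permutation test, p < 0.01) and whose evoked and spontaneous waveforms match. Because other labs report mixed results, verify that expression is confined to dopamine β-hydroxylase-positive cells, and confirm some slow units by spike collision testing from the cord.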